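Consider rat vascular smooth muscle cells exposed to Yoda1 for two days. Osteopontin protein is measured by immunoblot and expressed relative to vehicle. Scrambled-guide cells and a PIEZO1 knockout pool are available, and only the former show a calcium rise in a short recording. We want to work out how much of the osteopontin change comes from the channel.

Suppose that Yoda1 multiplies protein abundance by P through PIEZO1 and by Q through other routes. The control's log fold change is then log P + log Q. In a true null, P becomes one, leaving log Q. Therefore:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control) = log Q / (log P + log Q).

Full dependence gives zero, and independence gives one. A small denominator makes R unstable, so use strong control responses and report uncertainty.

The calcium recording contains no measurement of Q for a protein two days later. Often Q is near one, and slow effects disappear with the channel. However, late protein changes can partly persist while early transcript responses shrink. Evidence varies between labs, so estimate R for each endpoint yourself. Run both genotypes with time-matched vehicle in at least three independent experiments, and test the genotype-by-treatment interaction, matched by experiment.

Finally, the derivation assumed a true null. Functional cells in a pool also contribute to the numerator, so use validated null clones before interpreting a residual as off-target.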